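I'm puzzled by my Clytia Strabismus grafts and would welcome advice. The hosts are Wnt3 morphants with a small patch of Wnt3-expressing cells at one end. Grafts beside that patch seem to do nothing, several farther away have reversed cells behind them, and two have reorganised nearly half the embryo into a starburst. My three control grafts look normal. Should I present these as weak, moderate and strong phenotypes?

A graft that has not merged fully with its host can behave as an aboral pole, turning distant cells even with Strabismus intact. Your starbursts may be exactly that, and three clean controls cannot exclude an occasional failure.

Remount everything without compression and give a colleague only the deep actin stacks. Ask them to flag protrusions, rosettes and smooth edges with elongated cells around them, compared with ungrafted regions. Add matched controls, report flagged numbers per treatment, and interpret only flush, unflagged grafts.

For those, take atan2(Δy, Δx) from apical centroid to basal body, recording displacements under 1 µm as unpolarised. Summarise each embryo's circular mean and spread within the patch and orally, laterally and aborally.

Your middle class is the likeliest real phenotype, provided oral and lateral neighbours remain normal. The patch itself may look almost unaffected. Your apparently weak class is uninformative because nearby Wnt3 can mask reversal, so record those distances.

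These distinctions rest on little material. Verify yours in flat tissue by injecting morpholino with tracer into one blastomere around the 16-cell stage.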